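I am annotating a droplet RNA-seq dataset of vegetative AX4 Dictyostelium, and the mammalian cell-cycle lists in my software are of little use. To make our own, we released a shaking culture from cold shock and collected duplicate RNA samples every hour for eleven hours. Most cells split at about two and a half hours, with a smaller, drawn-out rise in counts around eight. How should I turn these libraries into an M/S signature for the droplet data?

Build it from the hours leading into that drawn-out second rise. Your first division is better synchronized, but it is a poor likeness of M/S in untreated cells. Transcripts also peak before cells split, so libraries from around the first division are already rich in G2 growth messages. Calling them M/S can reverse your annotation.

1. Label 5–7 hours provisionally as M/S and 3 hours as G2. Keep 0–2 hours out of the comparison.

2. For each well-detected gene, calculate 100 × normalized expression at each hour ÷ its sum across all hours. Retain genes whose maximum lies more than 1.5 median absolute deviations above their median, and sort them into bins by peak hour.

3. Cluster the droplet data without using the time course. Find markers at an AUC above 0.8, and look for a cytokinesis cluster and a cluster rich in translation and oxidative phosphorylation.

4. Run a hypergeometric test for every marker set against every bin, with genes measured in both experiments as the universe. Fix the final windows from these overlaps. Do not rely on GO terms alone, because the 1-hour bin looks mitotic while containing few of the normal M/S markers.

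5. Select genes that peak within the final M/S window and are significantly higher there than in the reference. Score each cell by their average scaled expression.

6. Plot the signature over the time course. It should climb before the second division and fall afterward. If ribosomal genes dominate it, revisit the windows.

Roughly 30% of cells may score high even though S phase lasts only about 40 minutes, probably because late G2 is included. The suggested hours have slender support, and the contrast has not been benchmarked as a classifier. Matching your own clusters is circular once they have set the windows, so use a PCNA reporter for independent confirmation.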